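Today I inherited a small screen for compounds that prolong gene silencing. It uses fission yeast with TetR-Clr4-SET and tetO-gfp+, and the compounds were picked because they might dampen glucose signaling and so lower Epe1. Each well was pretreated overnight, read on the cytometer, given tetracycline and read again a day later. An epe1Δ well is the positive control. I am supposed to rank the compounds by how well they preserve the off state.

My first instinct is to rank by resemblance to epe1Δ at the end, but a compound that works as intended might look nothing like it. Both git3Δ and low glucose weaken this reporter's silencing before tetracycline, despite increasing spreading at a native boundary. That isn't widely tested, and my compounds could differ, so the first reading has to decide.

I'll fix the gate at the 99th percentile of GFP-negative cells and compare each well's entire starting histogram with silenced wild-type and unsilenced controls. Only wells that match silenced wild type get ranked, using final off fraction over initial off fraction. I need doublings too, or anything that slows division could pass as a hit.

Could I rescue the shifted wells with that same ratio? I can't. Their dark cells may start with different chromatin, and a tiny denominator could put noise at the top of my table. I'll label those wells "initial silencing defect, inheritance unresolved." They deserve a separate look with the ade6+ boundary reporter and an Epe1 western blot, though neither would establish memory.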